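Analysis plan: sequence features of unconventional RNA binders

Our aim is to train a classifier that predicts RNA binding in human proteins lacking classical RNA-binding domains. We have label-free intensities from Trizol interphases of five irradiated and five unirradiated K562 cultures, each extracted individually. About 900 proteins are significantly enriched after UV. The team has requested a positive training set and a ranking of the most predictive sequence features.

Interphase intensities combine crosslinked protein with free protein, whose recovery also increases after UV. Individually extracted controls miss that increase, so a classifier trained on these hits could learn carryover.

We will therefore rebuild the labels first. Equal amounts of irradiated (CL) and unirradiated (nCL) SILAC cells will be pooled before extraction. Proteins will be ranked by abundance and bound-to-free ratio, (CL − nCL)/(2 × nCL), setting aside ratios below 1. Confirmed positives must show a stronger normal-mass immunoblot band after RNase. Unconfirmed candidates will remain unlabeled and will not serve as negatives.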